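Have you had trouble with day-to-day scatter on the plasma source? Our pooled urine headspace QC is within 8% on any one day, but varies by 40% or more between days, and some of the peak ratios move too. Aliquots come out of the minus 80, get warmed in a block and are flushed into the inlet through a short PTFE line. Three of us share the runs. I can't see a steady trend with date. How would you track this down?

This pattern is common with plasma sources, and my first suspect is humidity or room air getting in, followed closely by differences in how the three of you warm and flush the samples. Good precision within a day points to something that resets each session, and moving ratios mean that a single scaling factor won't fix it.

Start with the existing data. Plot QC areas and ratios against operator, room humidity (or the local dew point) and aliquot batch. Check the background too, particularly water cluster ratios if you scan that low. Then work through these:

- Water, ammonia and solvent vapours change ionisation differently for each compound. Leak check the inlet, supply clean gas in excess of the instrument's draw, hold the humidity constant with a temperature controlled bubbler, and allow 30 minutes of plasma warm-up.
- Headspace changes by several percent per degree. Agree on one thaw procedure, volume, vial and measured flow, with, say, 20 minutes at 40 °C, checked in a dummy vial.
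- An unheated PTFE line collects condensation and carries over sticky compounds. Replace it and hold it at 60 to 80 °C.
- Aliquots may differ if the pool settled during dispensing or some have been refrozen. Use each once and check the pH, which strongly affects amines and acids.

The quickest test is for all three of you to run three QC aliquots each on one day, interleaved and using your usual habits. Differences between people point to handling. If you agree, have one person run the QC and a fresh aqueous ketone standard on four or five days, switching between two realistic humidities on one of them. Avoid fully dry cylinder gas for this, as it can make proton transfer harsh enough to fragment small ketones and so exaggerate the effect. If QC and standard vary together, look at the source and gas. If only the urine varies, look at the aliquots.

For the remaining scatter, spike in labelled standards such as acetone-d6, run a QC every five to ten samples and correct each feature against that day's QCs. That may also rescue your existing data, provided study groups were spread across days.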